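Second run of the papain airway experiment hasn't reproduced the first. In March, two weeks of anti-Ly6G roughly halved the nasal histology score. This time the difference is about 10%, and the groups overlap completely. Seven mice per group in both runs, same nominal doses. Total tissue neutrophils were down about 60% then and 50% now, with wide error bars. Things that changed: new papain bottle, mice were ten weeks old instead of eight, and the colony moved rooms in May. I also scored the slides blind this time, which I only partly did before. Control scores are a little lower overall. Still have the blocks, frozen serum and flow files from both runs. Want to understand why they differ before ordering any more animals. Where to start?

I'd start by recoding the slides from both runs and scoring them together, blind, ideally with a second scorer. Partial blinding could have inflated March's effect. If staining differs, I'll recut matched levels and stain them together.

If March's gap shrinks, scoring is the likely explanation. If it holds and the new controls really are milder, I'd suspect weaker papain, then age or room. I can compare the bottles' protease activity, if any old stock remains, and run total IgE on all sera together.

Next I'll regate the flow files identically, checking that neutrophil identification doesn't depend on masked surface Ly6G, and plot counts against scores. If Siglec-F was stained, I'll compare positive and negative neutrophils separately against each run's controls. Prolonged depletion can remove the positive subset more reliably, though not in every model, so similar totals could hide different losses.

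Seven per group is noisy, so I'll test the treatment by run interaction before concluding that the runs truly differ. Any repeat gets powered for a smaller effect than March's.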